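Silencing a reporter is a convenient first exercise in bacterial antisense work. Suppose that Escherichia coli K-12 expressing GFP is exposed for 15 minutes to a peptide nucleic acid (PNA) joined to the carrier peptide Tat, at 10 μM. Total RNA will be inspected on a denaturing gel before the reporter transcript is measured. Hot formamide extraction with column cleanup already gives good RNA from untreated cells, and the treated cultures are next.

First validate the extraction on cells given each intact conjugate. After Tat-PNA treatment, hot formamide can markedly shift the apparent sizes of 23S and 16S rRNA despite column cleanup. Untreated cells, free Tat and other carriers can all miss this artifact.

Divide targeting and scrambled Tat-PNA cultures between formamide and mild lysis (0.5 mg/mL lysozyme in TE, pH 8.0, for 5 minutes at room temperature). Purify on identical columns, run equal amounts beside untreated RNA, and adopt the extraction whose bands align. The evidence comes from one Salmonella strain, so E. coli may differ.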